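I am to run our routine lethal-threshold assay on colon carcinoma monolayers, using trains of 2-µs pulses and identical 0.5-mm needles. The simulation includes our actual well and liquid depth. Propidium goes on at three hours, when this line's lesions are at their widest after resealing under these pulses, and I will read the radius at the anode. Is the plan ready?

The usual doubt is whether the model represents a shallow well, but ours includes the real depth.

What catches my eye is the lone endpoint, which misleads if an effect has already receded. Fat trapped in a fly larva's gut by blocking dynamin is plain at six hours but much reduced after a day, possibly because uptake also fails. My equivalent would be a lesion shrinking overnight, probably by detachment and regrowth, and yielding an inflated threshold. Labs differ on this, so the timing needs checking for each line. For ours, that is settled: three hours is the maximum, so nothing has yet been lost.

Could bubbles be skewing the field? That concern, and the wider cathode that addresses it, belong to pulses of roughly 100 µs or more. Identical needles serve at 10 µs or less, and mine last two. I'll run it as written.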